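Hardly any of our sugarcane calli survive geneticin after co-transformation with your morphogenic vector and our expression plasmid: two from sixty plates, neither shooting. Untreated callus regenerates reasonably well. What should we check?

My best bet is that selection is too harsh or too early, although poor DNA delivery looks similar. Stain or image a reporter two days after transformation to separate them.

If spots are plentiful, allow seven to ten days of recovery, then use the lowest geneticin dose that stops untransformed callus, usually 25 to 50 mg/L. Confirm that nptII has a strong monocot promoter, such as maize ubiquitin.

If spots are scarce, use younger embryogenic callus and, if bombarding, fresh gold and four hours on 0.2 M each of mannitol and sorbitol beforehand.

Include plates with the expression plasmid alone and treated plates without selection, to reveal vector effects and handling damage. PCR your two survivors too. They may be escapes, but continued morphogene expression can block shooting and would call for excision or an inducible promoter.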